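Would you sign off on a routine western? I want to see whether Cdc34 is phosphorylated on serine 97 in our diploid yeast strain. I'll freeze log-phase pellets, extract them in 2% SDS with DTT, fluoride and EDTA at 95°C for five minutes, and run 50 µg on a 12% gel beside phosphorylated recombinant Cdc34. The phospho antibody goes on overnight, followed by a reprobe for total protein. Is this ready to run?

Think about what your controls cover. The recombinant lane shows that detection works, and the reprobe shows that the protein was recovered. Neither shows that the modification is still detectable after extraction. Wherever that gap exists, a preparation can produce a false negative with every control looking healthy.

Your site is a known example. Cells heated in SDS can yield plenty of Cdc34 and no phosphoserine 97 signal, even with those inhibitors. Most phosphoserines tolerate brief boiling, and this exception is unexplained. As written, your plan could have you reporting that the diploid lacks a modification it really carries.

It will be ready once you add unheated glass-bead lysis of the same culture. Freeze a second pellet and take it up in roughly 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, with protease inhibitors. Beat it with 0.5 mm beads three times for a minute, chilling in between, and aim for 5 µg of protein per µl. Mix with SDS loading buffer, keep it out of the heat block, and load 50 µg next to your hot extract.

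A band confined to the bead lane means that the negative depends on preparation. If both are blank, try spiking the phosphorylated recombinant protein in before lysis to check recovery, and only then consider enrichment.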